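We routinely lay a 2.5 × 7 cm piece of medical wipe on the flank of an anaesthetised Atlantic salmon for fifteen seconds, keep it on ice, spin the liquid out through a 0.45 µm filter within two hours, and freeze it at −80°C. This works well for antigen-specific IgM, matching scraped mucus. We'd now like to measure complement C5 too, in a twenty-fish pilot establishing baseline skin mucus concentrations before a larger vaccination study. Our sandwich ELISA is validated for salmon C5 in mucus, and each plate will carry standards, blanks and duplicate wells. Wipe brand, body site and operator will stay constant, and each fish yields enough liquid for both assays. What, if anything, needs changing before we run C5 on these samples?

The analytical side of this plan is well covered. The ELISA is validated in mucus, sample volume is sufficient, and holding brand, site and operator constant should limit variation. Two hours on ice followed by storage at −80°C is reasonable for restraining proteolysis, and a 0.45 µm pore is far too large to sieve out free C5.

What remains is whether the liquid leaving the wipe contains the same concentration of C5 as the mucus on the fish. The evidence for that comes from IgM, a different protein. A small volume of mucus meets a very large area of fibre and then a filter membrane, and adsorption to either depends on the protein. A scarce protein can lose a large fraction to limited binding sites. Complement can also be activated on foreign surfaces, including cellulose, which could cleave C5 or incorporate it into retained complexes. Chilling would slow activation, but would not prevent adsorption, and C5 associated with mucins might stay behind as well. The agreement for IgM excludes none of these routes.

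Nor would the planned controls expose such a loss. Standards and blanks never pass through the wipe, and duplicate wells would agree on a depleted sample. A constant procedure could simply give a consistently low result, or a false impression that C5 is nearly absent. If binding saturates, recovery would also vary with concentration, distorting the later vaccination comparison. No loss has yet been shown, but baseline concentration is precisely the quantity it would corrupt.

The plan therefore needs one addition before the twenty-fish pilot: a check of C5 recovery through the collection procedure. Scrape mucus from about six fish, avoiding blood, and split each sample. Clarify one portion by centrifugation alone, pass the other through the wipe and filter at the usual liquid loading and holding time, and assay both on the same plate. Keep the wipe if they agree within the assay's precision, and otherwise use scraped mucus for C5 while retaining the wipe for IgM.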